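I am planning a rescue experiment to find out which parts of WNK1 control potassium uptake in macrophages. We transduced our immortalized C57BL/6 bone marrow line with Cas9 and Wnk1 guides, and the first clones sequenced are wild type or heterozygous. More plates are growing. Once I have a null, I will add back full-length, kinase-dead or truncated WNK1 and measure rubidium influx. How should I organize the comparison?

Change the parent line first, because those plates may never supply your null. WNK1 loss promotes NLRP3 activation, which probably kills nulls as they expand, although that explanation is inferred. Rubidium uptake does not require an inflammasome, so repeat the editing in macrophages lacking NLRP3, ASC or caspase-1. Screen 30–40 clones, budgeting for roughly one null in five, and verify them by sequencing and immunoblotting. Then introduce each construct, at matched expression, into several nulls. Compare them with empty-vector nulls and control clones from that same deficient parent.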